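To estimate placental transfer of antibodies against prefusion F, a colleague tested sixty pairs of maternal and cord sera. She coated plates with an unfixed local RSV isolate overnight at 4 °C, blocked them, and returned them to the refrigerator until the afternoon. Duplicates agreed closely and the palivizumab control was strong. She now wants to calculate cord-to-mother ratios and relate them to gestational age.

The ratios should wait until she knows what was on those plates. Many RSV clinical isolates tolerate 4 °C worse than 20 °C, and a sensitive one can lose much of its prefusion signal in a day while total F stays unchanged. Palivizumab binds either conformation, so her control cannot exclude this. Nor will the error necessarily cancel in a ratio, which may now describe transfer of a different antibody population.

She should compare both temperatures at baseline, 12 hours, 24 hours and her full handling time, including the wait after blocking. At each point, she needs triplicate wells probed with prefusion-specific AM22 (P) and matching wells probed with palivizumab (T). After background subtraction, P/(P + T) divided by its baseline value gives relative retention. This check matters because the conformational evidence is thin, and bound virions may differ from suspended ones.

If her original conditions stay near baseline, the analysis can proceed. Otherwise, she should retest the sera on plates coated for one to two hours at 20 °C and used immediately, with both antibodies on each.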